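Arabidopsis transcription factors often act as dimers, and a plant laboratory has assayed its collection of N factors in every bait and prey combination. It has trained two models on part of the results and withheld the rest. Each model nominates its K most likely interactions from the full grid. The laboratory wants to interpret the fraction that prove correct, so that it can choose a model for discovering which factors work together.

Read hastily, that fraction mistakes homodimer recognition for partner discovery. The grid's S self-interactions occupy N pairs, giving density a = S/N. Its E other interactions give b = E/[N(N−1)/2], usually far smaller. Blind guessing with a fraction f of self-pairs therefore has expected precision proportional to fa + (1−f)b. Raising f improves the score without any knowledge of partners, and fresh assays reward it too. So count f for each model, then set it to zero: remove self-pairs from candidates and withheld positives, take a new top K, and compare again. Score the diagonal separately.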